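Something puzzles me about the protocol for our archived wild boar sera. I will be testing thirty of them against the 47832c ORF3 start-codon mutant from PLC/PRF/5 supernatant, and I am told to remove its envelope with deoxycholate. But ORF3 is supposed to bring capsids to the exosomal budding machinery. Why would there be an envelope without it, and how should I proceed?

How the mutant acquires its membrane is unsettled, with the trans-Golgi network being one possible source. That it has a membrane is established. PLC/PRF/5 cells release your mutant at close to wild-type RNA levels, in a detergent-sensitive quasi-envelope that covers the capsid epitopes. Left on, it makes strongly neutralizing wild boar sera read as negative.

You are right about the role of ORF3, but dependence on it varies with the producer line. Its loss largely blocks release from Huh7 and HepG2/C3A cells, whereas your cells go on exporting virus.

Deoxycholate works whatever the membrane's origin, and the capsids stay infectious. Clear your harvest at 3,220 × g for 7 minutes and save an untreated portion. Give the rest 1% sodium deoxycholate for 2 hours at 37°C, then ultrafilter in a 50,000 molecular weight cutoff polyethersulfone unit at 3,320 × g for 10 minutes. Choose the inoculum by infectious titer, and run all thirty sera against the stripped virus in fourfold steps extending beyond a thousandfold dilution.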